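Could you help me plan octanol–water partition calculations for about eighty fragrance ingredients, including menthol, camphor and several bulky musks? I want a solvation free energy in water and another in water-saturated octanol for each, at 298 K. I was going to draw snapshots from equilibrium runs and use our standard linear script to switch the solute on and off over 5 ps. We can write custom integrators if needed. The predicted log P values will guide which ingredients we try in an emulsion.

For the water leg, change to enveloping distribution sampling (EDS) with negative smoothness. It opens the solute's cavity earlier and more gradually, and almost always dissipates less than linear coupling. Your present script can add about 2 kJ/mol of error, or 0.35 log units. Whether the gain carries over to octanol hasn't been established, so that leg needs a pilot.

1. In each solvent, equilibrate the decoupled state A and the coupled state B. Save snapshots, and calculate the mean μ and standard deviation σ of U_B−U_A in each state.

2. Retain soft cores for both Lennard-Jones and electrostatic terms. You can use the AMBER18 form with α = 0.5 and β = 12 Å².

3. Have your integrator propagate U = −(kT/s) ln[(1−λ)exp(−sU_A/kT) + λexp(−s(U_B−E)/kT)], with λ going from 0 to 1 for insertion and back for removal.

4. Let E = (1−λ)μ_A + λμ_B, and begin with s = −10kT/(|μ_A−μ_B| + 2σ_A + 2σ_B). Calculate these separately for every solute and solvent. Include the changing offset when accumulating work.

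5. Run the water switches. At 5 ps, expect errors near 4 kJ/mol for most solutes. Don't economize with 1–3 ps, where neither coupling is dependable. For close calls, use 10 ps, where both agree with equilibrium calculations.

6. In octanol, take a few representative ingredients and run 50–100 switches per direction with each coupling. Match the snapshots, soft-core settings and duration. Calculate the dissipation, (⟨W_forward⟩ + ⟨W_backward⟩)/2, and bootstrap its error.

7. Estimate the A-to-B free energies with Bennett's method, adding μ_B to every EDS result. The offsets differ between solvents and won't cancel. Then log P = (ΔG_water − ΔG_octanol)/(RT ln 10).

Adopt EDS for octanol if its dissipation is clearly smaller and its forward and negated backward work distributions overlap. Otherwise, use EDS for water and your linear script for octanol, lengthening the octanol switches until the distributions do overlap.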